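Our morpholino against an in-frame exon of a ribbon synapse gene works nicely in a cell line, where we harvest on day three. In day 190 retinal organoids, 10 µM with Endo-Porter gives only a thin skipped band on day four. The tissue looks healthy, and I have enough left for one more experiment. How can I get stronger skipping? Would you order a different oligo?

Keep this oligo for now, because day four is too soon to judge it. Unlike a monolayer, a mature organoid can show its strongest skipping at the end of the first month. As a rough guide, allow for a third of transcripts after a lone treatment and upwards of half after four weekly ones.

Divide your remaining tissue between those two regimens, both at 10 µM, and pair each with a control oligo. Keep a feeding log, as replacing medium removes available morpholino. Sample at one, two and four weeks, reserving some organoids for week six. For each sample, divide the skipped signal by the sum of both bands and multiply by 100, then compare with controls harvested alongside.

Should the result still be modest, continue the weekly additions. Leave a concentration increase until last, since toxicity tends to emerge near 25 µM, and monitor lactate dehydrogenase release throughout.

Little is known about how widely this timing applies across exons, or about anything past week four. Your later samples will show whether your target follows it.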